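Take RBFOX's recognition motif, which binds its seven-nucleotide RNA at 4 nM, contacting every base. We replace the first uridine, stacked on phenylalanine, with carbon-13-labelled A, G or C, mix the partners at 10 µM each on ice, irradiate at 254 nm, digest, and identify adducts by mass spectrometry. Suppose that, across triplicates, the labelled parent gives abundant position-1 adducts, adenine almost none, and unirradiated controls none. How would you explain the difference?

Consider what the adenine-containing RNA experiences after you mix it. It has lost the contacts made by the first uridine, so it could simply be unbound when the lamp comes on. However, it retains six recognised bases and meets protein at 2,500 times the parent's dissociation constant. A tenfold loss of affinity would leave roughly 94% bound, and a hundredfold loss roughly 82%. To reduce occupancy to a tenth, the dissociation constant would have to reach about 80 µM, a 20,000-fold penalty that is implausible for one terminal substitution. Even on ice, an RNA that lets go quickly finds another protein, so it spends most of the irradiation in a complex.

Next, the base absorbs a photon. Adenine absorbs well at 254 nm, but sheds that energy very efficiently and rarely forms a covalent product with protein. Uracil also dissipates most of its excitation, but has much more productive routes to reaction with a neighbouring side chain. Adenine could additionally sit differently on the phenylalanine while the rest of the RNA stays bound. It generally stacks well, so complete loss of contact is less likely, although occupancy alone cannot establish its geometry.

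Finally, any adduct has to survive digestion and ionisation. Recovery can differ between bases, but it would need to be almost completely selective against adenine to explain your result alone. That is less likely than low formation, provided your search includes the correct labelled adenine masses.

I would attribute the difference mainly to base-dependent photochemistry: the adenine variant binds, but cross-links poorly at position 1. The missing adduct is therefore not evidence of lost binding or even lost stacking. Persisting cross-links from the variant's other positions, searched as unlabelled adducts, would confirm that the complex was present during irradiation.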